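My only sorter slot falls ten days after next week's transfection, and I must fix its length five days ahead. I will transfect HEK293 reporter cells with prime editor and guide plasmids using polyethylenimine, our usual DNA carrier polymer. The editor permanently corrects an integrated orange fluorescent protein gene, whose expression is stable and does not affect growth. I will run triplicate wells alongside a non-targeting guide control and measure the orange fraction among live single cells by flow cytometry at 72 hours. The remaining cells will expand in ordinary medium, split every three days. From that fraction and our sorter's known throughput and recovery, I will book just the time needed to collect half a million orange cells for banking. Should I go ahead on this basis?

The booking assumes that the orange fraction on day three still holds on day ten. The correction is inherited and the fluorescent protein is harmless, so plasmid loss will not turn edited cells dark. Sampling error is also negligible: at an illustrative 20% orange, 10,000 events give about 2% relative error, and splitting many thousands of cells adds little drift.

Continued editing and fluorophore maturation could raise the fraction after 72 hours. That gain should taper as plasmids dilute over the following few divisions, so it cannot be relied upon to offset a sustained loss.

Unequal growth could be much larger. Orange cells come mainly from those that took up the most polyethylenimine and DNA. The polymer damages membranes and mitochondria, while expressing a large editor and nicking DNA add further stress. Their lightly transfected or untransfected neighbours largely escape these costs, and cells scored as live at 72 hours may still arrest or die. Over seven days, cells doubling every 24 hours expand 128-fold, whereas cells averaging 30 hours expand about 49-fold. A starting fraction of 20% would then fall to about 9%. Even a single two-day pause followed by full recovery would reduce it to about 6%. A slot sized for 500,000 cells would deliver roughly 150,000 to 220,000. Splitting does not restore the ratio, and neither triplicates nor the non-targeting control would expose this at 72 hours.

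Do not book only the time calculated from the 72-hour reading. There is a substantial risk that unedited cells will overgrow the edited ones before sorting, and a decline seems more likely than not, although its size is uncertain. Measure the fraction again on day five, just before the booking is fixed, and project any fall forward to day ten. Then reserve the time that projection requires or three times the original estimate, whichever is longer, with enough cells expanded to fill the slot.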